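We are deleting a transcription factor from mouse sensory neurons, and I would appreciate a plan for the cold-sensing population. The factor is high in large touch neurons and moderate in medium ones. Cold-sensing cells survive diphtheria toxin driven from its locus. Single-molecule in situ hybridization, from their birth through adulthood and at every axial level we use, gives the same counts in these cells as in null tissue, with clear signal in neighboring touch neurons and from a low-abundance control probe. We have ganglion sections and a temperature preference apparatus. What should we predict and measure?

Predict no direct effect on the cold-sensing cells, and run an ordinary comparison with littermates.

Survival after ablation can mislead when a cell expresses a gene too weakly to be killed but strongly enough to use its product. Deletion can then shift that cell in the same direction as its higher-expressing relatives. Your hybridization data exclude that situation. The counts match null tissue across ages and positions, while the controls show that the probe works and that scarce transcripts are detectable. You can treat these cells as negative.

1. Breed knockouts and littermate controls matched for age, sex and Cre dosage. Code the animals so that scoring is blind.

2. Confirm deletion in the touch neurons, where there is a signal to lose. An unchanged cold-sensing population means little if recombination failed.

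3. Identify cold-sensing cells with an independent marker such as TRPM8. Count them and measure their somas in ganglia from matched spinal levels. Expect similar values in both genotypes.

4. Make the same measurements in the touch neurons. Spend your detailed anatomical effort here, since these cells express the factor.

5. Run your standard temperature preference test, alternating which plate is cool. Record time on each plate and total movement, because altered touch could affect exploration. Expect cold avoidance to be preserved.

6. Treat each mouse as one replicate and report genotype differences with confidence intervals, so that readers can see how large a change your data exclude.

You do not need another expression survey or an enlarged cohort to search for subtle dependence on the factor. If the cold-sensing cells or their behavior do change, check genotypes and cell identification, then consider indirect effects from the other neurons that lost the gene.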